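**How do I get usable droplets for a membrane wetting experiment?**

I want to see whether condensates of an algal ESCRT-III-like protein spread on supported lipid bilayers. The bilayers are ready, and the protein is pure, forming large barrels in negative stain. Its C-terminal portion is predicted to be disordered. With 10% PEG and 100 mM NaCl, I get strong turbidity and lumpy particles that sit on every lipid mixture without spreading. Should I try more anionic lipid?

**Best answer:** Leave the lipids alone for now. Those lumps are probably barrels stuck together, and their failure to spread says little about wetting. Regions that are flexible in a lone subunit can be folded into the barrel wall, where they cannot support condensation. You need separate subunits before the PEG goes in.

Begin with a urea titration. Watch particle size fall by light scattering, and use circular dichroism to check that the core survives. A partial drop in helicity is normal. Use the smallest dose that does the job, because excess urea works against droplets. This won't suit a protein whose core melts before its barrels open, or one that needs oligomers to condense.

The easy mistake is to pretreat the protein and then dilute the urea away. Your PEG solution needs (final urea − f × premix urea)/(1 − f), where f is the premix's share of the volume. If you need 3 M, take 20 µL of 64 µM protein in 4 M urea and add 20 µL containing 2 M urea, 20% PEG 8000 and 200 mM NaCl, with 20 mM HEPES at pH 7.6 throughout. That recipe rests on one protein, so adjust it to yours.

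Leave it at room temperature, check 350 nm turbidity after five minutes, and look for spheres by DIC after fifteen. Trust the microscope over the cloudiness. Alongside, run your original mixture, protein in plain buffer, and protein with just urea.

Then get a mutant that cannot build barrels. If it forms droplets with no urea, denaturation is an unlikely explanation, and you have better material for bilayers. Vary its concentration and the salt to find a dependable working point.

Check fusion or bleaching recovery before comparing lipids, since partly gelled droplets may spread poorly anywhere. Any wetting you then see shows what the protein can do in vitro, and the alga will need separate evidence.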